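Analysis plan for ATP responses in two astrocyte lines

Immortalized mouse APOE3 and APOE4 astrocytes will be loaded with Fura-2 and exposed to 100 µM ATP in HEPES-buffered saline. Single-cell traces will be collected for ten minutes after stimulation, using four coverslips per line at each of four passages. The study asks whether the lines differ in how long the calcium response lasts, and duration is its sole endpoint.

A hasty reading of these traces would take similar peak heights to mean that the lines respond alike. Peak height cannot support that conclusion in saline, where APOE3 peaks rise to APOE4 levels within 2-5 minutes of serum removal. A study of amplitude would need 10% fetal bovine serum in all its solutions.

Our endpoint is duration, and the APOE4 line's longer responses are evident in either bath. The saline protocol therefore stands.

For each cell, we will subtract background and define rest as the mean ratio during the minute before ATP. Duration will run from the onset of the response until the signal returns to within 10% of its rise above rest. Cells that have not recovered by ten minutes will be retained and ranked as the longest responses. The same rules will be applied to both lines with genotype labels hidden.

We will take the median duration for each coverslip and average those values by line within each passage. We will then report the APOE4 minus APOE3 difference in saline, paired by passage, with its 95% confidence interval.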